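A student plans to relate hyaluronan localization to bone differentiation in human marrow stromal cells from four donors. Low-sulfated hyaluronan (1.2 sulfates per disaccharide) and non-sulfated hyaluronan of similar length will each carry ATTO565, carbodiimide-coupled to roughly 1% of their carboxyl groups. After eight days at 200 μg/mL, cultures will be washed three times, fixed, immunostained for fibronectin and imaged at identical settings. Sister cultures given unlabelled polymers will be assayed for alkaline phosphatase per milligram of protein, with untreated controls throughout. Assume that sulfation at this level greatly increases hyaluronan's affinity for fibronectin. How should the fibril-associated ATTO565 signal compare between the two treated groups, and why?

The fibril-associated ATTO565 signal should be clearly stronger with low-sulfated hyaluronan, forming red lines that follow the fibronectin staining. Non-sulfated hyaluronan should give much weaker fibrillar signal, although some may appear around cells or in vesicles after uptake.

The reason is the difference in affinity. Sulfate groups add negative charge that favours binding to basic, heparin-binding regions of fibronectin. Over eight days, more sulfated polymer should accumulate on the fibrils as the cells assemble them, and more should remain through three washes, while weakly bound non-sulfated polymer is largely removed. Because chain length, dose, labelling density and imaging settings are comparable, brighter fibrils indicate more retained polymer. The size of the difference cannot be calculated from the information given.

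One might wonder whether the dye changes the polymers enough that the images no longer represent the unlabelled material in the alkaline phosphatase assay. That would require it to mask a substantial share of binding sites or dominate binding itself. With one carboxyl group per disaccharide, 1% labelling means roughly one dye per 100 disaccharides, a stretch that carries about 120 sulfates in the sulfated polymer and keeps 99 free carboxyl groups. Nearly all binding segments are therefore unmodified, and any slight stickiness from the dye is shared by both polymers.

The student can reasonably attribute the stronger fibrillar signal to sulfation and compare it, donor by donor, with alkaline phosphatase activity in the sister cultures.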